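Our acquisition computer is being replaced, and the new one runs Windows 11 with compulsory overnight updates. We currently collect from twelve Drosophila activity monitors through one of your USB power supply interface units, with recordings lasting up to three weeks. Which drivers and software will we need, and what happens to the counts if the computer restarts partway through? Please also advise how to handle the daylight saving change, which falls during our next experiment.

You will need DAMSystem3 for acquisition, DAMFileScan for checking and binning the files, and the USB driver for your interface unit, all from the TriKinetics downloads page. Your twelve monitors can stay connected as they are. The main risk is the restarts, because readings already saved are safe but nothing is logged while the program is closed. Powered monitors may keep counting, but the timing of those counts is lost, so treat the gap and the first reading afterwards as missing, never as zeros that would be scored as sleep.

1. Install the driver with administrator rights, choosing the one listed for your unit's model. Confirm that it appears in Device Manager, then select its port in DAMSystem3.
2. Set your monitor numbers and a one-minute reading interval. Save to a local folder outside OneDrive, and back up copies daily.
3. Ask IT to exempt the computer as an instrument controller, or to schedule updates between runs. If they refuse, keep it off the network or use a dedicated offline laptop.
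4. Disable sleep, hibernation and USB selective suspend, and put the computer and interface on an uninterruptible power supply.
5. Add DAMSystem3 to the Startup folder and arrange automatic sign-in, since otherwise a restart leaves it waiting at the login screen.
6. Before the experiment, turn off automatic daylight saving adjustment, or use UTC, and ask IT not to override it. Timestamps follow the computer clock, so a change would skip or repeat an hour.
7. Keep the incubator and light timers on a fixed clock too, and note lights-on in computer time. Remember that your own visits will shift by an hour relative to the flies.

Before loading flies, record overnight and restart deliberately, checking that all twelve monitors resume unattended and how the gap appears in the files. Keep the old computer until that test passes.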